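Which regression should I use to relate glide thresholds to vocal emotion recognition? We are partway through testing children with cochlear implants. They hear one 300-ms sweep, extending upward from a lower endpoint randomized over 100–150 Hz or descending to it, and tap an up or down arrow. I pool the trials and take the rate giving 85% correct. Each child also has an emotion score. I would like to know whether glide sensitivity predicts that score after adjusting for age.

Fix the predictor first. Arrow choices partly reflect how high a sweep sounds, despite your randomization. Steep falls begin highest and can collect "up" answers, flattening the pooled curve near your criterion. Your regression could therefore mistake a response habit for sensitivity.

Split accuracy by direction and plot it against endpoint frequency and rate. Look for rises improving while falls worsen as frequency increases, or for falls worsening with steepness.

If you can retest, switch to an oddity task. The child hears a reference, then an identical sweep and a reversed one in either order, and finds the mismatch. Keeping all three within exactly the same range largely removes the pull of height. Sample generously around 2.5 octaves/s.

With either task, fit separate Weibull curves to the two directions, with a broad lapse prior such as 0 ± 30%. Take the rate where z(P_rising) + z(P_falling) = 0.77, z being the inverse normal. That is roughly 65% correct. The tasks should agree better there, though evidence is thin, so compare them in some of your children.

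Then regress emotion score on log threshold and age, reporting separately the children whose curves never cross.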